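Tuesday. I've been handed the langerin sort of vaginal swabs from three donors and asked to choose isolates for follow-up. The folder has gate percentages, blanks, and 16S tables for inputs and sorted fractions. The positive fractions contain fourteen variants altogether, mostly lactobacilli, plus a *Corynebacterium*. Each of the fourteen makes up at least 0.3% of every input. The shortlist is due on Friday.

A quick ranking by positive-fraction reads would mistake being common for binding well, so I need to divide by input abundance. Would the usual input filter cost me anything? It does when sorting pulls up cells that were undetectable beforehand, and those then deserve culture tests without a score. But all fourteen of mine are well measured in every input. Nothing in the positive fractions gets dropped, and one ordinary ranking will do.

For each donor I'll calculate f × p / u, taking f as the proportion of langerin-positive events, p as the variant's share of that fraction, and u as its input share. Then I'll average across donors and plot against input abundance to check for a trend. The *Corynebacterium* gets scored like everything else.

I'll grow the leaders, including each species that an ambiguous variant matches. They get a langerin titration spanning the sorting concentration, with unstained and detection-antibody-only tubes. I'll believe staining that drops with both 20 µg/mL mannan and 10 mM EGTA, tested separately. Any isolate that stays dark remains unresolved, since culture can change its glycans.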